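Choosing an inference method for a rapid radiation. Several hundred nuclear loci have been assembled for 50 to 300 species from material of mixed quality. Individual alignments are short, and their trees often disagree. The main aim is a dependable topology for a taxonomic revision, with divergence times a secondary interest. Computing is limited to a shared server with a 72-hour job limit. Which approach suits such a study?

A summary coalescent method suits this best, specifically weighted ASTRAL on gene trees from IQ-TREE. Rapid radiations produce real conflict through incomplete lineage sorting, while short alignments add estimation error. Weighted ASTRAL accommodates the first and reduces the influence of the second.

Estimate each gene tree with model selection and 1,000 ultrafast bootstraps, in batches that fit easily within 72 hours. First remove likely paralogs and sequences covering less than about half the alignment, since fragments from poor material distort gene trees. With standard ASTRAL, collapse very weak branches beforehand, typically those under 10 percent standard bootstrap support.

After filtering, count the species missing per locus. Weighted ASTRAL handles scattered absences up to about 60 percent but may lose its advantage beyond that, so compare it with ASTRAL-III there. From roughly 80 percent, add Asteroid and unweighted ASTER (the newer ASTRAL), since ASTRAL-III can also falter on the sparsest data. For loci confined to clades, support-weighted ASTRID tends to hold up better.

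Run a partitioned concatenated analysis as a comparison, using IQ-TREE's checkpoints to resume across jobs. It often places poor samples better, but can strongly support wrong short branches. If the loci are too short to give useful trees at all, SVDquartets works directly from the sites. StarBEAST3 and BPP are best reserved for small, difficult clades.

For the revision, name only clades that hold across methods and filtering levels, ideally with local posteriors of at least 0.95. Three nearly equal quartet frequencies suggest treating a node as unresolved, while clearly unequal minority frequencies justify testing for introgression. Date the fixed topology afterwards with MCMCTree on a few dozen clocklike loci, or with treePL for the largest trees.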